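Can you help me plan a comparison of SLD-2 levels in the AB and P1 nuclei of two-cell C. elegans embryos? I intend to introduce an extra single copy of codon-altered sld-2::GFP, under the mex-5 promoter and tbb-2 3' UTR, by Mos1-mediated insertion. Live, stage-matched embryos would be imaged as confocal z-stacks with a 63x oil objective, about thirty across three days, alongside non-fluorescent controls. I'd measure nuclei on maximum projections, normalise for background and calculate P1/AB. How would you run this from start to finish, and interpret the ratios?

An SLD-2::GFP molecule in a two-cell embryo was mostly made in the mother's germline, so its fluorophore has generally had time to mature. It is divided between AB and P1, enters their new nuclei, and disperses when each envelope breaks down.

Could its tag or regulatory sequences send it preferentially to one cell? The mex-5 promoter acts before the sisters exist, and the tbb-2 UTR permits broad translation without the asymmetric control of mex-5 RNA. GFP has no strong preference for either sister. A false difference would require altered partitioning, import or turnover, which is unlikely, although regulation through the native UTR would be missed.

During dissection and mounting, the eggshell protects the embryo while its clock keeps running. Crowding or prolonged sealing can deprive it of oxygen, but a few minutes on a sparse pad should be harmless. Timing matters more, because AB enters mitosis roughly two minutes before P1. A stack taking seconds, collected while both nuclei are intact, avoids that window.

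The plan is therefore sound. Verify the insertion and stable expression, and check that it rescues depletion of endogenous sld-2. Dissect a few adults at a time in egg buffer, mount on 2% agarose at about 20°C, and follow first cleavage in transmitted light. Image at a fixed interval, roughly six to eight minutes later, using unsaturated settings and stacks spanning both nuclei at similar depths. Confirm that division continues. Measure mean intensity in equal regions inside each nucleus, subtract the background established from non-fluorescent embryos, and calculate P1/AB per embryo. Summarise log ratios with a confidence interval, showing each day. A ratio near one indicates similar nuclear concentrations, a ratio consistently below one indicates AB enrichment, and one above it indicates P1 enrichment. These describe concentration at that stage, rather than total protein per cell.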